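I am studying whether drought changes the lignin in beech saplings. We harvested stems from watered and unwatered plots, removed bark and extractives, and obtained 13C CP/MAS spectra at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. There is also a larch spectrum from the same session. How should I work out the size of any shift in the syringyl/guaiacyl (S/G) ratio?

Apply a single fixed set of fitted peaks to both treatments, with amplitudes as the only free parameters. Subtracting larch might show the direction of a drought response, but it would approximately halve the ratios and shrink the shift you want to measure. This probably happens because softwood's own 153 ppm shoulder carries away part of the S signal.

Build the model from an S line at 153 ppm, G lines at 148.5 and 146.5 ppm, and any overlapping signals. Begin with 90% Gaussian pseudo-Voigt shapes. Tune it on a typical sapling, moving positions no more than about 0.1 ppm and changing widths and shapes only slightly. Then freeze those settings and calculate A(153)/[A(148.5) + A(146.5)] from each sapling's fitted areas.

Restart about seven times, stepping the Gaussian share from 90% down to 10%, and average the results. Their standard deviation describes fitting sensitivity only.

This generally tracks HSQC and pyrolysis mass spectrometry values much better than subtraction does. Still, its support comes from poplar, and not every lab finds the same, so measure a few saplings from each treatment by HSQC.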